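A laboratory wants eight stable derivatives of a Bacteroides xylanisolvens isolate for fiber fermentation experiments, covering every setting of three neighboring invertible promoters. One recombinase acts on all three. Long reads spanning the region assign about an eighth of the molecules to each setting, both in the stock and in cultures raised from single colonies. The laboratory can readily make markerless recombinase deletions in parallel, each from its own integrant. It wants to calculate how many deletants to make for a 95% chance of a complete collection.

A deletant keeps the promoter setting its ancestor had when recombinase activity ended. Independent deletants are therefore draws from the distribution of settings in the parent population, provided the settings survive the procedure about equally well.

Let one setting have frequency p. A single draw misses it with probability 1 − p, and n draws miss it with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), which approaches 3/p for small p.

Trouble arises when orientations are strongly biased. Then p is tiny for some settings, n reaches hundreds or thousands, and it becomes worthwhile to reshuffle one deletant with a curable recombinase plasmid. Here, however, the reads give p near 1/8 for every setting. They measure the three switches jointly, so independence between switches need not be assumed, and the balance returns after a single-colony bottleneck. Ordinary deletion and screening is the right approach.

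For one specified setting, n = ln(0.05)/ln(7/8), which rounds up to 23. For the full collection, the probability of missing at least one is no greater than the sum of the eight separate probabilities, 8 × (7/8)^n. Holding this to 0.05 gives n = ln(0.05/8)/ln(7/8), or just over 38. About 40 is a sensible target.

In practice, resolve about 40 separate integrants and take one PCR-confirmed deletant from each, so that the draws are independent. Type all three promoters. Make further deletions as needed to fill gaps and obtain several isolates per setting, then restreak and store them.

Verify that the vector and intact gene are absent and that orientations hold through passage, since the derivation assumes that no other enzyme flips these sites. Sequence each switch to check its repeat number. Finally, measure transcripts from all three loci in every setting, and look for aggregation before using optical density to compare growth on fiber.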